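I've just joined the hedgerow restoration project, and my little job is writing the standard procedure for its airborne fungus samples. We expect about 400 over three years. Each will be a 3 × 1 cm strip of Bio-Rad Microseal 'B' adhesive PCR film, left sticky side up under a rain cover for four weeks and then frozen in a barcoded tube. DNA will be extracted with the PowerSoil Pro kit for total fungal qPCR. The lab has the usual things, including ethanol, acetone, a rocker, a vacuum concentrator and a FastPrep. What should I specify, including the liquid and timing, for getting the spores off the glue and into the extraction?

It helps to start with how much material there is. The strip has an area of 3 cm², and an adhesive layer a few tens of micrometres thick amounts to roughly 10 mg of glue. Even a hundred thousand spores weigh only micrograms. Whatever we do to the glue therefore decides where the spores end up.

A gentle detergent wash would leave the glue intact, along with an unknown share of spores that have had weeks to settle into it. Ethanol or acetone might loosen them, but adhesives often swell into gum instead of dissolving. Drying that liquid down could then wrap the spores in a thousand times their weight of glue. It would also add transfers to each of 400 samples.

For qPCR, though, only the DNA has to leave the strip. A spore broken where it sits still releases DNA into the lysis buffer. The whole film occupies only about 30 µL, which is small beside the kit's 800 µL of buffer, so there is room for it in the bead tube. Cutting it up lets the beads circulate, provided the sticky faces do not seal together.

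Glue could carry inhibitors, but little should dissolve in a water-based buffer, and the kit includes inhibitor removal and column washes. The less certain point is whether beads stick to the film and shelter some spores. Vigorous beating should limit this, although it cannot guarantee complete recovery.

Specify direct extraction, without a preliminary wash. Cut each strip into six pieces and drop them separately into a PowerBead Pro tube containing 800 µL CD1. FastPrep twice for 45 seconds at 6 m/s, resting five minutes between runs, then follow the kit from centrifugation. I am moderately confident in this method. Because incomplete recovery is a risk, include a strip carrying a known, dried spore dose in each batch.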